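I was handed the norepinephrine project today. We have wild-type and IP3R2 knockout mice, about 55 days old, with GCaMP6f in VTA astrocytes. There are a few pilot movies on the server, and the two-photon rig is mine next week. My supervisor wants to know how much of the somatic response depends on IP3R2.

The region is what catches my attention. Elsewhere this deletion largely silences somata, but in the VTA most may keep responding, with a plateau about a third as high as wild-type oscillations. Counting cells could make me miss the phenotype. Support for this is slim, so I need to see it here.

Wild types come first. Nearly all their somata can respond to 10 μM, but labs disagree, and some preparations seem indifferent even to 40 μM. The cause is unknown. If mine are quiet, I will try hippocampal astrocytes and postpone interpreting knockouts. A poor ATP response won't disqualify a slice.

Resting GCaMP6f is dim at 920 nm, so I will pick expressing, SR101-positive somata at 820 nm, where brightness is independent of calcium. Back at 920 nm, I will take three baselines and apply 10 μM norepinephrine for three minutes in TTX.

I need (F − F0)/F0 with a pre-drug F0, since a moving baseline would swallow plateaus. Onset is when the whole field exceeds its baseline mean by two standard deviations. I will analyze the next minute, before activity fades, and call somata responders above four standard deviations. My real comparison is maximum, area and shape. Peak frequency is unreliable for plateaus.

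For mechanism, I will wash out, reapply with a blocker, and compare second-to-first ratios against blocker-free slices. Prazosin at 10 μM should nearly eliminate wild-type responses. Knockout responses should vanish with 100 μM 2-APB, or with 50 μM cyclopiazonic acid started right after the first application. Since 2-APB also blocks store-operated entry, I must check that 25 μM BTP-2 spares them. Even then, other IP3 receptors are only the likely explanation, and bath application may not reflect natural release.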